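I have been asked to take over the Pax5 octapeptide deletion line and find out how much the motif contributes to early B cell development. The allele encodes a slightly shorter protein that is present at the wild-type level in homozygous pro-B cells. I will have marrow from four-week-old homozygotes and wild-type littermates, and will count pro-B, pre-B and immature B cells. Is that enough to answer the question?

I would need more genotypes if the deletion raised the amount of Pax5. That happens when CRD1 is removed: homozygotes carry two to three times as much, and putting the allele over a null lowers the level and worsens the defect. Such alleles need studying at both doses.

My octapeptide mutants have the normal amount, though. Homozygote and wild type are already matched for dose, so a null cross has no mismatch to correct. I will intercross the heterozygotes and compare the littermates' counts as planned.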